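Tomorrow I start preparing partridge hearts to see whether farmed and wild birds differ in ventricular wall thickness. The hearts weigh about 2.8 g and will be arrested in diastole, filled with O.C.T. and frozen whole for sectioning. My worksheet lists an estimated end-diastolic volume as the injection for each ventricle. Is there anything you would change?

Replace those volumes with half a predicted stroke volume per ventricle: 0.5 × 0.175 × M^1.05 mL, where M is heart mass in grams. For 2.8 g, inject about 0.26 mL, roughly a third of your target.

Even a full stroke volume can burst the right wall on freezing, probably because the medium expands against stiffening muscle. The smaller fill should keep the chambers visible and the wall whole. Evidence for the exact fraction is thin, so section some frozen spares, reduce it if they tear, and then treat both groups identically.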